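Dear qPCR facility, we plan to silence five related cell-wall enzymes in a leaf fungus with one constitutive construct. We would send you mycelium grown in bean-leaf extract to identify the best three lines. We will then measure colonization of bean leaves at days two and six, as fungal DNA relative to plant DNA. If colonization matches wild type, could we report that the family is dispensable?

Dear colleagues,

Many would worry that symptoms are a poor guide to fungal growth, but your DNA assay avoids that. Our concern is an argument from exclusion that assumes the tool reached everything. Missed members go on functioning while being counted as absent. In developing mouse cortex, small tracer injections miss the earliest-born neurons, so treating every unlabelled cell as another class gives the wrong answer.

Your uncounted members would be enzymes still made in the leaf. They could support normal colonization, and you would be declaring an important family dispensable.

Leaf extract is an unreliable stand-in for a leaf: genes silenced in it can escape in the host, sometimes surpassing wild type. Please send colonized leaves from both days before choosing lines, covering all candidates, wild type and empty vector in at least triplicate. We will measure each target separately against fungus-specific references. If the same genes escape throughout, redesign the construct or report only on those actually silenced in leaves.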